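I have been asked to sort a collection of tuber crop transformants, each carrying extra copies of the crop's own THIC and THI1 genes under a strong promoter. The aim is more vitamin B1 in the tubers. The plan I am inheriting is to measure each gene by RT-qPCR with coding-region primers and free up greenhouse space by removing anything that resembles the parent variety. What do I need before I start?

First I need a way to see the transgenes alone, since those primers also pick up native transcript. Arabidopsis seedlings overexpressing this pair from 35S can show ordinary totals with over ten times the usual free thiamin. My bet is that their native copies quieten down and cancel the increase. Tubers may behave similarly, and another assay costs much less than a lost line.

I will design primers for a transcribed, construct-only region of each transgene, confirm that the parent gives nothing, and run them beside the coding-region pairs. Then I will take a few expressers, spanning low to high totals, and measure thiamin and its monophosphate and pyrophosphate individually by LC-MS/MS. Their molar sum is my nutritional measure, because thiamin can climb while the pyrophosphate falls.

I would change my mind about totals if they rose in step with tuber thiamin and the parent-like lines had gained none. Then I could use them to shorten the list. Until I see that, every line expressing both transgenes keeps its greenhouse space.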